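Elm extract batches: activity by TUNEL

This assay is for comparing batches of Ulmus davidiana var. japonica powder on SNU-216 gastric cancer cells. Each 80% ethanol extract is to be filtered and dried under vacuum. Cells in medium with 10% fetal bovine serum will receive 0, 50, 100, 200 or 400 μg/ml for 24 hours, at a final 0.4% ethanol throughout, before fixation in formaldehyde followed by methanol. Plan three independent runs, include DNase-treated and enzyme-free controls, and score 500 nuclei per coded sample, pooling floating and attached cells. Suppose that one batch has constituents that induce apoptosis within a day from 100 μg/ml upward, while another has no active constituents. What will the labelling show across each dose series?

My first thought is whether the ethanol could cause labelling by itself. Vacuum drying removes the extraction solvent, leaving the added 0.4%, roughly 70 mM. Cancer lines generally tolerate that for a day, and it would have to kill a substantial fraction of cells to obscure the comparison. It is also identical in every well, including the zero dose, so it cannot create a dose trend or a difference between batches.

Could I lose the dying cells and underestimate the strongest doses? Apoptotic cells detach, but pooling floating and attached cells recovers most of them. Some may fragment too far to score at 400 μg/ml, which could flatten the top of the curve but is unlikely to erase the response within 24 hours. Formaldehyde retains the cleaved DNA, and methanol lets the enzyme reach it.

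I therefore expect the active batch to stay near baseline at 50 μg/ml and show more TUNEL-positive nuclei from 100 μg/ml, probably rising further or levelling off at 200 and 400. The inactive batch should remain at vehicle background, roughly a few percent, throughout. With DNase-treated nuclei nearly all positive and enzyme-free samples dark, the assay should distinguish the batches as planned.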